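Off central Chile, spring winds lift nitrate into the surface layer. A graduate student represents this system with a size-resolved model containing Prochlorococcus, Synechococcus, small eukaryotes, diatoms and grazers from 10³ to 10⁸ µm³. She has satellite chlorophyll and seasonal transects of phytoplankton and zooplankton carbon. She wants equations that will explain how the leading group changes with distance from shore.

Ignoring transport, each group's biomass P follows dP/dt = (growth rate − loss rate)·P. Fast growth therefore yields dominance only if losses allow it.

A grazer perceives food F, the sum of all prey weighted by size preference. If it stops feeding at T, its usable food is X = max(F − T, 0). Write its specific ingestion as gmax·X/(X + k)·(1 − exp(−ΛX)) and apportion that among its prey. Here gmax is the maximum rate, k is the half-saturation constant and Λ = 1 m³/mmol C.

Ingestion vanishes below T, so one universal T shelters a similar stock at every prey size. That probably overprotects cyanobacteria, already the best nutrient competitors. They can lead even at the coast, with diatoms last and chlorophyll still credible.

Because small grazers eat small cells, removing that advantage requires T to increase with grazer volume. Adopt T = 0.012·V^0.27 mmol C/m³, with V in µm³, giving her about 0.08 to 1.7.

This argument supplies the direction, but the constants remain uncertain. She should also run a coefficient of 0.025 and a constant threshold, changing nothing else, and compare group biomass, succession and zooplankton-to-phytoplankton carbon with her transects.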